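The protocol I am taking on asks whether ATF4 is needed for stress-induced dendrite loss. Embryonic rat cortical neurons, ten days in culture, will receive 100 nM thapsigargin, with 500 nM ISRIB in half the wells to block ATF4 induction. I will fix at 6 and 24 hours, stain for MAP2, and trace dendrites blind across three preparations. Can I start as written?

The design treats adding an upstream inhibitor as equivalent to removing one downstream protein. But a drug can relieve some branches of a response and spare others, depending on the cell. If the branch of interest is spared, the hypothesis never gets tested.

Should my dendrites shrink despite ISRIB, I would call ATF4 dispensable when it might have been there throughout. Should they be protected, I might credit a fall in ATF4 that never occurred.

With these neurons and doses, ATF4 induction can stay nearly complete under ISRIB even as general translation partly returns. The mechanism is unknown and reports conflict, so I need a pilot first.

I'll compare vehicle, thapsigargin alone, and thapsigargin with either ISRIB or 2 µM GSK2606414, a PERK inhibitor that should suppress ATF4. At both times I'll co-stain ATF4 and MAP2, scoring background-subtracted nuclear signal separately in neurons and their neighbours, since non-neuronal cells can respond when neurons don't. Unless ATF4 clearly falls in the MAP2-positive cells, I can't use ISRIB as my ATF4 block.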